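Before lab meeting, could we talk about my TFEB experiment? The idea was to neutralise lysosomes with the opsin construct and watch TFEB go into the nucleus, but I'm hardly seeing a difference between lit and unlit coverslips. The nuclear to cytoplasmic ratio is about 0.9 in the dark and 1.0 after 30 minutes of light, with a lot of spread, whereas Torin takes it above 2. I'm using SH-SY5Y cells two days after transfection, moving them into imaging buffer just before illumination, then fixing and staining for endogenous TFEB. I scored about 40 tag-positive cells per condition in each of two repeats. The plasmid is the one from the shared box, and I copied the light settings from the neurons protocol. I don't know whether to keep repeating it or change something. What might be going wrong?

I'd pause the repeats, because my best bet is that the light isn't neutralising the lysosomes. Torin shows that your staining and scoring work.

First, sequence the plasmid. Lysosomal Arch constructs and lyso-pHoenix normally acidify, and so can lyso-ChR2 while the V-ATPase is active. ChR2 can still move TFEB, but that doesn't show neutralisation. To raise pH, try the chloride pump lyso-NpHR3.0, though its effects in SH-SY5Y and on TFEB need checking. Check that your construct overlaps with LAMP1, too.

Next, suspect the light or chromophore. Neuron protocols often use brief pulses, and neuronal supplements supply vitamin A that your cells may lack. Add 1 to 5 µM all-trans retinal overnight. For ChR2, try 470 nm at around 1 mW/mm², measured at the sample, for one second in every five. NpHR3.0 needs 594 nm.

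The quickest test is to image LysoTracker Deep Red live during illumination, with untransfected neighbours as controls and 10 mM ammonium chloride at the end. If only ammonium chloride dims it, or light brightens it, fix the construct or light first.

If light dims it too, 30 minutes is probably too short, since TFEB often responds more slowly to pH than to Torin. Try 1, 2 and 4 hours alongside 100 nM bafilomycin, and fix immediately. Use complete, phenol red-free medium at 37°C, because buffer alone will starve the cells over that time.

If only bafilomycin moves TFEB, the opsin may be losing to the V-ATPase, so try adding a low bafilomycin dose that does nothing alone.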